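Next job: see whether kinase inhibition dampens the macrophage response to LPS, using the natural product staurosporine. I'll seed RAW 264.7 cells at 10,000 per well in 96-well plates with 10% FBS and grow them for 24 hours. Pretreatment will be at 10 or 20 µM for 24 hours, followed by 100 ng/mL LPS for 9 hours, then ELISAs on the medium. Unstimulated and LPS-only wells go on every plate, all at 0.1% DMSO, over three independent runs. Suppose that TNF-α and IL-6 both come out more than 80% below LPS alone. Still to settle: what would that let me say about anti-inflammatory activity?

First I need to know whether any cells will be left to respond. Staurosporine inhibits a very broad range of kinases and is a standard inducer of apoptosis, typically at roughly 0.1–1 µM over several hours to a day. My doses are at least ten times the top of that range, with 24 hours of exposure before LPS even goes in. Most or all of the RAW 264.7 cells will be dead or dying by then, and 10% serum will not protect them enough. Meanwhile, the LPS-only wells will have kept growing.

That alone would cut both cytokines by more than 80%. Matched DMSO does not control for it, and three runs would simply reproduce the killing. Dividing by viability would not rescue measurements from nearly dead wells either.

I should instead run a dilution series from roughly 0.1 to 100 nM and shorten pretreatment to 30–60 minutes. Matched wells, with and without LPS, need live-cell counts and an apoptosis readout at the time the medium is collected. I will interpret cytokine reductions only where live-cell numbers remain at roughly 90% of control or above. If no such window exists, a more selective kinase inhibitor would be the better tool.

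At 10 or 20 µM, the drop would be the expected result of cytotoxicity and would support no claim of anti-inflammatory activity.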